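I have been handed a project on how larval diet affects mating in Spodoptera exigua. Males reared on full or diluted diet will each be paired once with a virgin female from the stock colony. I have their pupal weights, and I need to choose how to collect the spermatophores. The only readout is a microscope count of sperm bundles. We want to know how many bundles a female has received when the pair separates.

The standard route is to dissect the mated female, and its weakness is that her secretions come along with the spermatophore. That matters when someone wants to assign proteins, or their cleavage, to one sex. For such a job I would remove her five minutes into copulation and let the male complete the spermatophore externally, as this species can. Even then I would freeze it quickly, because cleavage continues there, apparently through his own proteases.

But I am only counting sperm bundles. Females make none, and these females have had no earlier mate, so every bundle belongs to the assigned male. Her proteins cannot add to my count. I also need the number she actually receives, which requires an undisturbed mating.

I will therefore dissect as usual. I will watch each pair until it separates naturally, open the bursa copulatrix immediately, release the spermatophore contents into a known volume of saline, and count with the diet labels hidden. Promptness matters most, because sperm later leave the spermatophore for storage.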